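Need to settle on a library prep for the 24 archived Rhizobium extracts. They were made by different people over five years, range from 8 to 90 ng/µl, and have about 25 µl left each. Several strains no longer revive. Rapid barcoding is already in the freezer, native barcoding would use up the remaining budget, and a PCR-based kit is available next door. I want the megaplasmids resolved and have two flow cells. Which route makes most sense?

I'd use the rapid kit, starting with a small pilot and holding the budget in reserve. It needs little DNA and can give reads long enough to span the repeats that confuse megaplasmid assemblies. PCR kits usually give reads of only a few kilobases, which often won't.

- Check all 24 by Qubit and, where you can spare it, gel or TapeStation. You want plenty of DNA above 20 kb. Re-extract poor samples that still grow.
- Pilot four replaceable extracts of varying quality for an hour or two, then wash the flow cell. Bead-clean any that underperform, since polysaccharide and salts can inhibit tagmentation.
- Follow your kit version's input, typically 200 ng in 10 µl for V14. Your weakest extracts hold only 200 ng altogether, so use about half and group them with other low-input samples.
- Aim for 50× each, about 8 to 9 Gb overall. Use the second flow cell to top up weak barcodes, and check that it and the first match your kit's chemistry.

Buy native barcoding if the important extracts are already fragmented or the cleaned pilot fails, as ligation preserves the remaining length, though it typically wants 400 ng each. Keep PCR for irreplaceable samples with too little DNA for either, accepting that their plasmids may stay in pieces.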